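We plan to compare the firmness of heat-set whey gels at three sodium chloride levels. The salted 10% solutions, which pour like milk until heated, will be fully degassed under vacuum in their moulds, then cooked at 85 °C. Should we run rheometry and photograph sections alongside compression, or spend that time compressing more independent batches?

Your comparison rests on one readout, which is risky if the groups differ in something else that influences it. Geneticists face this when old ancestry seems enriched in certain regions, probably just because its segments are longer there and more readily found.

For gels, that influence can be air. In concentrated pulse suspensions, calcium or acid can create a weak gel that holds bubbles through a quick spin. Heating enlarges them, probably lowering hardness without a matching loss of network strength. This requires a mixture that resists giving up its air. Yours stays liquid with the salt already in it, so degassing can work at every level.

Choose the extra batches. Cut equal cores, compress them at one temperature, speed and strain, and compare hardness with the batch as your unit of replication.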